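A nanopore sequencer's pores can die soon after receiving DNA from blood cultures treated to remove human cells. Contaminants carried through preparation are probably responsible, and the safer route is direct extraction with inhibitor removal. In general, a step that enriches the target can still deliver substances that disable the detector.

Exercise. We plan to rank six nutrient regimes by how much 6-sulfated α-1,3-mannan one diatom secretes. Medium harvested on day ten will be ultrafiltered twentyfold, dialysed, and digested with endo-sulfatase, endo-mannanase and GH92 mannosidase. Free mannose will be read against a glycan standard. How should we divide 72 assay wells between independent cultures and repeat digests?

Solution. Settle the preparation before allocating wells. Ultrafiltration enriches all the secreted polymers, and here the vulnerable detector is the enzyme mixture. It can fail entirely on diatom exudate, possibly through binding to other sulfated glycans. Replicates could then agree beautifully on zero, and no regime could be ranked or declared mannan-free. Unlike the sequencing case, this calls for an added separation.

Purify each harvest by anion exchange, initially washing with 1.35 M NaCl and eluting with 2.5 M, then desalt. Measure recovery with known mannan, expecting roughly 80%. Add an exo-acting sulfatase, because the three enzymes leave mostly mannose-6-sulfate. Then grow three cultures per regime and give each two digests, one heat-inactivated control and one mannan-spiked digest. That fills 72 wells, so budget extra for standards and spiked buffer.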